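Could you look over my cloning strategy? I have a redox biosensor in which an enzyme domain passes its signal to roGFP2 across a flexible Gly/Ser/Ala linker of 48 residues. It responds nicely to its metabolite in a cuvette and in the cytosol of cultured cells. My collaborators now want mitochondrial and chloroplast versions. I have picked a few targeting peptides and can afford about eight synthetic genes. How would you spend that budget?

Spend it on linker lengths before extra targeting peptides. A long flexible linker can pass every cuvette and cytosol test and still stop a fusion from accumulating in either organelle. If every construct carries your present linker, they could all fail together.

For each organelle, order three versions: a main construct with 30 residues, your original with 48, and one somewhat below 30. Keep the linker composition and functional domains as they are. You need a range because excessive shortening could hinder contact between the domains.

Put the same amino-terminal peptide on every member of a set. Use the human cytochrome c oxidase subunit 8 presequence for mitochondria and the pea ferredoxin-NADP+ reductase transit peptide for chloroplasts. Stronger peptides and redesigned linkers are untested remedies that can wait.

Image all six against organelle markers. If you see an even cytosolic glow, suspect targeting. If you see nothing, consider expression and degradation as well. Should you need to prove that the protein is inside, use protease protection.

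Then choose a length that both localizes and still senses. Challenge the purified protein with its metabolite, making sure you have the active oligomeric form, and alter the metabolite's supply in cells. Use your last two genes for catalytically inactive controls with the chosen linkers. Don't accept dithiothreitol or peroxide responses as validation, because roGFP2 gives those without a working enzyme.

For the experiments themselves, calibrate the 405/488 nm ratio by complete reduction and oxidation within each organelle. Keep untreated cells running in parallel, since mitochondrial signals can creep toward oxidation in nutrient-poor buffer.

The suggestion of 30 comes from qualitative evidence on just one sensor, the NADPH reporter NTRC–roGFP2. The cause is unknown and might involve sequence as well as length, so let your own series decide. You can leave the cytosolic version alone.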